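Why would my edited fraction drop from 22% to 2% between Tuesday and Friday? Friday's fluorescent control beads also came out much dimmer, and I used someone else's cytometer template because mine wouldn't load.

Most likely the borrowed template changed your measurement. Beads don't depend on your cells, so their dimness points to the cytometer. Lower voltages or gains would push edited cells below the positive gate, and the template may also have different gates, compensation or channel assignments.

Open both days' FCS files and compare the detector names and voltages, which are normally stored in the metadata. Then regate Friday's data against Friday's negative control, checking the scatter and singlet gates too. If a distinct population of about 22% reappears, you have your answer. If positives and negatives overlap, you'll need to rerun, as regating can't recover lost separation.

For the rerun, enter Tuesday's settings by hand and run the same bead lot first. If the beads recover, run your cells with negative and positive controls. If they stay dim, try fresh beads, clean and prime the fluidics, and ask the facility to check the laser, filters and Friday's QC log.

I'd only suspect real loss of edited cells if the beads are back to normal and you still get 2%. In that case, sequence the target site to confirm. Save Tuesday's bead intensities as targets, so you can rebuild your settings whenever a template fails.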